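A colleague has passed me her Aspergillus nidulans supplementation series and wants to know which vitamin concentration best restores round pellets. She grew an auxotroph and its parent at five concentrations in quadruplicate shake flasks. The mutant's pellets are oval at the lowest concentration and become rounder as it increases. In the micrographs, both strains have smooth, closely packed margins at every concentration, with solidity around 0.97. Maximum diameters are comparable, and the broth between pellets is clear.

The margins stay smooth across the whole series, with solidity at the parental level. That settles how I can summarise shape.

I would be wary of morphology number if supplementation brought out scattered clumps of long hyphae. Those enlarge the convex hull and pull solidity down, which can wipe out the credit a pellet earns for becoming less elongated. Her micrographs show no such fringe. With solidity fixed, the approximation MN ≈ (solidity/aspect ratio)^1.5 depends only on elongation, exactly the feature she is asking about. Nor is there a size difference or loose mycelium for it to overlook.

So I am going ahead with the standard score. Each pellet gets 2 × √area × solidity, divided by √π × maximum diameter × aspect ratio. Each flask contributes one mean. I'll plot those against concentration for both strains and estimate the mutant's shortfall, with a confidence interval, at each level. She will get the concentration with the least shortfall, plus any others that are indistinguishable from it.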